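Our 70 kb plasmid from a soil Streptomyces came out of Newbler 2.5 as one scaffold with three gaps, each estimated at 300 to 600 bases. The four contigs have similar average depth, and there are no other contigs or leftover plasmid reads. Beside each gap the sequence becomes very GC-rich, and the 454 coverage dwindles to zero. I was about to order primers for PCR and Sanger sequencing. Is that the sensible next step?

Order the primers. Existing contigs can close a gap when several copies of a repeat have collapsed into one unusually deep contig, which may fit once its locus-specific tips are trimmed. You have no such contig, and coverage fading to zero indicates DNA that was never read. Relaxing the overlap rules cannot recover it.

Place primers in well-covered sequence about 150 bases back from each edge, amplify with a polymerase and buffer suited to GC-rich templates, and sequence both strands. Merge the reads with the flanks through their ordinary overlaps.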